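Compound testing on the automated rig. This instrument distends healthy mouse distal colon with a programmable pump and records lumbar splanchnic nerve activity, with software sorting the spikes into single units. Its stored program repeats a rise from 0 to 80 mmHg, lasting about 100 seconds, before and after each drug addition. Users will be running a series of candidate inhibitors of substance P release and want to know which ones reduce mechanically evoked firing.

Replace the stored test program with one ramp to 120 mmHg at 1 mL/h. In ex vivo mouse colon, the stored ramp detects no inhibition by 10 µM aprepitant, an NK1 receptor blocker, or by 100 µM cromolyn, a release inhibitor. On the slow, high ramp, each reduces the overall response by about a third. Automation and spike sorting do not alter the stimulus, so the default program can make a good candidate look inactive.

1. Add atropine and nifedipine at 10 µM each. They suppress contractions that would disturb the pressure and the firing.
2. Close the outflow and run two reference ramps from 0 to 40 mmHg at 1 mL/h. These give each preparation its own pretreatment scale.
3. Assign separate preparations to candidate, vehicle or 10 µM aprepitant. Vehicle shows the untreated response, and aprepitant shows whether the rig is picking up NK1-dependent firing.
4. Apply the treatment after the references and maintain it throughout the test, so that it is present at every pressure.
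5. Fill once from 0 to 120 mmHg at 1 mL/h, allowing roughly 6-10 minutes. Short ramps probably finish before much substance P is released, but the higher pressure could be what matters. Program both the slow rate and the high endpoint, even though that endpoint is above physiological pressure.
6. Pool the sorted spikes for each preparation, subtract baseline firing, and express the result as a percentage of the second reference peak. This allows for differences in how many fibres each recording captures.
7. Compare areas under the pressure-response curves with vehicle. Expect partial inhibition, since much of the firing persists even with aprepitant.

Rank the series on these areas, and retest any candidate that has only a negative result from the stored program.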